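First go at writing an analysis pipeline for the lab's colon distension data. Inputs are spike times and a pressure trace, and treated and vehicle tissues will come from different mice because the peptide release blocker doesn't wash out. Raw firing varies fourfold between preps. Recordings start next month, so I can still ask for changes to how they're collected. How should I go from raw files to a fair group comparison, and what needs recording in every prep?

Ask for two things in every prep: mild reference ramps before treatment and one prolonged, high-pressure ramp afterwards. Normalising to the reference removes much of the fourfold spread, which largely reflects fibre number and seal quality. The long ramp matters because brief ones probably release too little substance P for your blocker to show an effect.

1. Fix the protocol. For splanchnic recordings, settle for 30 minutes with atropine and nifedipine (10 µM each), then run two ramps to 40 mmHg at 1 mL/h, agreeing within about 15%. Add drug or vehicle for a fixed time and keep it present during one ramp to 120 mmHg, piloted to last about 10 minutes. Randomise mice and interleave groups across days.
2. Record raw nerve voltage and pressure on one clock, with markers for ramps and solution changes. Log infused volume or pump rate, mouse ID, sex, age, segment length, temperature, operator and drug batch.
3. Keep raw files read-only and treatment labels coded. Plot firing over pressure for every prep, and set exclusions for leaks, unstable baselines and noise in advance.
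4. Detect ramps and divide the spikes in each 5 mmHg bin by the time spent there, using the rising phase only. Subtract spontaneous firing from the preceding minute, and report that separately.
5. Express test firing as a percentage of the peak increase during the second reference ramp. Make the area under this firing versus pressure curve your primary outcome.
6. Fit log area against group, with log reference peak as a covariate, and report the percentage difference with its 95% confidence interval. The vehicle group accounts for rundown, and n is the number of mice.
7. Compare pressure versus volume curves too, because a peptide blocker could change firing by altering muscle tone.

This stimulus exceeds physiological pressures and is not widely validated, so include an NK1 antagonist group (10 µM aprepitant). If that doesn't reduce firing, a null result for your blocker says little.

For effects at particular pressures, use a mixed model with mouse as a random effect. If tissue must be treated before recording, compare absolute single-unit rates and expect to need more mice. Avoid scaling to the post-treatment maximum, which can erase the effect.

Before next month, run simulated data with a known 30% reduction through the pipeline, using variability from old recordings to choose group sizes.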